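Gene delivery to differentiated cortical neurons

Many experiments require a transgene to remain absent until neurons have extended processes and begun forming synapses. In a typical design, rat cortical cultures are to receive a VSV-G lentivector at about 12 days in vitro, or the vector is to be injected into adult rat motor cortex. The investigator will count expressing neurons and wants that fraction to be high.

The neurons' age at delivery is the critical detail. Vector alone leaves many established neurons untransduced, probably because their hyaluronan-rich matrix restricts access. Giving bovine testicular hyaluronidase (Type I-S) with the vector raises the fraction reached.

In culture, apply fresh enzyme at 10–30 U/mL for at least two days. This range alone causes no detectable excess death and should not be exceeded, because higher concentrations can kill. Preservation of morphology and physiology has yet to be shown, so compare sister wells at 0, 10 and 30 U/mL with equal vector. Measure death after three days, then neuron survival, reporter-positive fraction and the experimental readout after seven.

In cortex, inject 4 U with the vector in 2 µL altogether. Local transduction climbs from roughly a third of neurons to half, without spreading farther. Little is gained at 20 U, 40 U causes degeneration, and long-term safety remains unsettled even at 4 U.

Retain the enzyme, at the lowest useful dose, only where it improves transduction without sacrificing neurons or moving the readout.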